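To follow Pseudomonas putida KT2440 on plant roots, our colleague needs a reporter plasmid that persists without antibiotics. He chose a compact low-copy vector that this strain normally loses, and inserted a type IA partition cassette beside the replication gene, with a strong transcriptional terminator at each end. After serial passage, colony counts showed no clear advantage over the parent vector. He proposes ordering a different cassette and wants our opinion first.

Insulating an insert with terminators is normal practice, but it only stops transcription. ParB can still spread from parS into the adjacent replication gene and silence it, cancelling any benefit from partition. Another type IA cassette could fail in the same way.

He should first rebuild this one with a symmetric, high-affinity lac operator on either side, leaving the origin and all backbone genes outside. Above all, he should add lacIq to the plasmid. Operators obstruct ParB only when LacI occupies them, so without plentiful repressor he should expect little improvement. The medium must be free of lac inducers.

The approach rests on slim evidence from E. coli and may not transfer to P. putida. He can find out by passaging parent and cassette vectors, each with and without lacIq, in independent triplicates. He should score the plasmid-bearing fraction of colonies on nonselective agar at 0, 20 and 40 generations, and compare copy numbers by qPCR. If the cassette helps only alongside lacIq, spreading was probably concealing its activity.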